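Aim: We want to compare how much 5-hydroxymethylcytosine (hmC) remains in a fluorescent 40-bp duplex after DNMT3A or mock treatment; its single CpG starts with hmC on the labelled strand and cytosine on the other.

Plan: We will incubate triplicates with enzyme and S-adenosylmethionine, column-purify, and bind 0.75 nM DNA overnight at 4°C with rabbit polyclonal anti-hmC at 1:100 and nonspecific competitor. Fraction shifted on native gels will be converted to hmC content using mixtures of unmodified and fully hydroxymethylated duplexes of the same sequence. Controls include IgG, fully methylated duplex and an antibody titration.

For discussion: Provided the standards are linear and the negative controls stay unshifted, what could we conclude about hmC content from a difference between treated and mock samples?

The cytosine opposite our hmC is a substrate for DNMT3A. With S-adenosylmethionine present, we should expect some treated duplexes to end up with hmC on one strand and methylcytosine on the other, while the mock duplexes keep an unmodified partner. Both products contain exactly the same amount of hmC, so our comparison depends on the antibody binding them equally well.

We have no assurance that it will. The two substituents sit close together in the major groove, where a new methyl group could obstruct the antibody or change its contacts. If binding requires the duplex to open locally, methylation could also make the hmC harder to reach. A smaller shift could therefore look like removal of hmC when none has been lost.

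Some other explanations are less worrying. Column purification should remove DNMT3A, so the enzyme is unlikely to mask the site or shift the probe. Unequal recovery should matter little because we bind a fixed DNA concentration and measure a fraction within each lane. The competitor and IgG control address nonspecific binding.

None of our controls tests the effect of the opposite strand, however. An unshifted methylated duplex shows that methylcytosine alone is not recognised, but says nothing about whether it interferes with recognition of nearby hmC. Our standards could be perfectly linear simply because we are mixing one species that binds with one that does not. They also carry hmC on both strands, so their response may match neither sample. The titration can find a responsive antibody concentration, but that is just where an affinity difference would show most strongly.

We could therefore conclude that treatment changed antibody binding, but not that it changed hmC content. We can be confident of that ambiguity, although the size and direction of any methylation effect are uncertain. Before converting shifts to amounts, we should titrate the antibody against two synthetic duplexes with hmC on the labelled strand, one with cytosine opposite and one with methylcytosine. Only if they bind alike should we read a difference as hmC content, using standards that carry a single hmC.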